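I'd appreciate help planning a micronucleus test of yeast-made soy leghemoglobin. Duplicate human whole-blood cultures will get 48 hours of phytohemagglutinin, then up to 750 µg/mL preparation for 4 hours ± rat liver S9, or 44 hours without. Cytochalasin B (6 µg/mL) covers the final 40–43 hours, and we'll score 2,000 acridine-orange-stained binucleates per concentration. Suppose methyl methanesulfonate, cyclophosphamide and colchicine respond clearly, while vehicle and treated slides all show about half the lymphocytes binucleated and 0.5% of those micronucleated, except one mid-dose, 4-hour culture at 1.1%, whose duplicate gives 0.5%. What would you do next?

The counts put the odd culture in perspective. With 1,000 binucleates per culture, 0.5% is five micronucleated cells and 1.1% is eleven. Pooling the duplicates gives 16 in 2,000 against about 10 in 2,000 for vehicle, which is not a significant difference. When five are expected, eleven or more occur in roughly 1.4% of cultures, so among about twenty treated cultures there is roughly a one-in-four chance of seeing at least one. A real effect should also appear in the duplicate and generally at the higher dose. Toxicity can suppress a high-dose response, but the unchanged binucleate fraction gives no sign of that.

A second concern is whether the long cytochalasin B exposure allowed damaged cells to divide again and escape scoring as binucleates. Some cells will become multinucleate, but half remain binucleate, and the clastogen, S9-dependent and aneugen controls all respond. Any loss is evidently too small to disable the assay.

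The remaining question is whether 750 µg/mL is an adequate top concentration. Without cytotoxicity, it needs a justification such as precipitation or limited solubility, since the usual ceiling is 2 mg/mL, or higher for some complex mixtures. This affects the range covered by the conclusion, but gives no extra weight to the isolated count.

The next step is to complete the ordinary evaluation: compare pooled values with concurrent and historical vehicle controls, test for trend, calculate the proliferation index and record the basis for the top dose. If 0.8% lies outside the historical limits, scoring another 1,000 cells per culture on the existing coded slides, including vehicle, should settle it. Otherwise, the 1.1% culture should be retained as sampling variation and the preparation reported as negative up to 750 µg/mL, with and without S9. That single culture does not warrant a repeat experiment or an animal study.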